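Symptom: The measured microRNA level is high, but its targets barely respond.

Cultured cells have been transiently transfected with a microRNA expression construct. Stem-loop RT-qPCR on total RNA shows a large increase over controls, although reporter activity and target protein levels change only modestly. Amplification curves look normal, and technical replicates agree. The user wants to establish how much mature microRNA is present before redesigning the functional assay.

The customary check is to run a no-RT control and trust the measurement if it is blank. That misses an important source of error. DNA encoding the precursor persists through TRIzol and column extraction, and it yields signal mainly when reverse transcriptase is present. A hydrolysis probe does not prevent this.

**Remove the DNA and measure the difference.**

1. Set up two tubes per sample, each with 5 µg RNA, 40 units of RNase inhibitor and 2 µL of 10× buffer. Give only one 4 units of RNase-free DNase I, and bring each to 20 µL with water.
2. Leave them for 60 minutes at 37°C.
3. Add EDTA to 5 mM as a precaution against hydrolysis. Heat to 75°C for 10 minutes and transfer to ice.
4. Recheck the concentration, dilute to 2 ng/µL, and add 5 µL to a 15 µL reverse transcription.
5. After qPCR, find each ΔCt (target minus reference), then compute 2^(ΔCt treated − ΔCt mock).
6. Include RNA-free construct, digested and undigested, throughout. Signal remaining after digestion suggests that removal is incomplete.

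**Interpret the result.** A value clearly above one estimates the fold inflation, and the treated measurement should replace the original. A value within replicate error of one makes treatment optional for that assay and sample type. Test each assay, as the evidence is limited to a few. Genomic DNA is a far weaker source, so in untransfected material it is mainly a concern for scarce microRNAs. Column-enriched small RNA may not need digestion.

**Check the remaining settings.** Choose an input near 10–20 ng where ΔCt is stable, because excess RNA can reduce apparent expression, especially against U6. Pool target and reference primers only after validation against separate reactions, and never store the mixture, which may give false positives. Assay the dominant 3′ variant, bearing in mind that neighboring variants are also detected, even by poly(A)-tailing assays.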